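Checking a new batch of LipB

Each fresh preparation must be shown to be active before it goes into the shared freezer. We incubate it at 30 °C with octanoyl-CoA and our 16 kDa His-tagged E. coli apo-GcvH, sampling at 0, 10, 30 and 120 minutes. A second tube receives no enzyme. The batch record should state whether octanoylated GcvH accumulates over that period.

1. Stop each sample in SDS loading buffer at 1× final, which denatures the enzyme.
2. Use 12% SDS-PAGE. Although the gain is only 126 Da, mass poorly predicts how this small acidic protein migrates, and the forms separate better than on 12% native gels.
3. Include the no-enzyme sample to locate apo-GcvH, and an apo-plus-endpoint mixture to confirm that two bands resolve.
4. Score the lower band as product, because octanoylated GcvH travels faster. Record the batch as active if that band grows only when enzyme is present.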